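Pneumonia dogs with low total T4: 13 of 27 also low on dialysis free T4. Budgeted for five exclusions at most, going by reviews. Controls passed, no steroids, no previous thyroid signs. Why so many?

Most likely this is real non-thyroidal illness, and the budget was too optimistic. Review figures often include milder disease and dogs with normal total T4, whose free T4 is nearly always normal. Among sick euthyroid dogs with low total T4, anywhere from a few percent to over half can have low dialysis free T4, so 13 of 27 is plausible. The rate varies between labs for unclear reasons, so ask yours for its figure in such dogs, using your kit and reference interval, and rebudget on that.

Check the drug charts next, particularly for potentiated sulfonamides, which can cause true hypothyroidism within weeks, and for phenobarbital. An assay problem is less likely, provided the controls went through dialysis and the lows don't cluster in one run. Thirteen hidden hypothyroid dogs is implausible.

The quickest check is to run TSH on stored serum and compare free T4 with illness severity. Normal TSH, with the lowest values in the sickest dogs, favours illness. High TSH suggests hypothyroidism, sulfonamides or recovery, so add thyroglobulin antibodies in those dogs. Because TSH is normal in about a quarter of hypothyroid dogs, the best confirmation is retesting recovered dogs at the same lab two to four weeks after discharge, and again later if still low.

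I wouldn't exclude or treat on low free T4 alone, since excluding would probably remove your sickest dogs. If the aim is to screen out hypothyroidism, amend the criterion to require persistently high TSH or low results after recovery, document the change and report the analysis both ways.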